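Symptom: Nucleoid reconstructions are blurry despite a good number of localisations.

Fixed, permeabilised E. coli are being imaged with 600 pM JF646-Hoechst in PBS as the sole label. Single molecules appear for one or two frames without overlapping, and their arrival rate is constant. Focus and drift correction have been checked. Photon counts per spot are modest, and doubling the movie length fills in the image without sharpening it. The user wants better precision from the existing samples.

Likely cause: PBS supports probe binding but does not give the best brightness. Extra frames add more localisations of the same quality, whereas sharper ones need more photons each.

Remedy: Exchange into fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, titrated to pH 8.0 with the MEA already dissolved. Keep the probe concentration unchanged and omit oxygen scavengers. Do not withhold MEA for fear of dark states, as rhodamine–Hoechst probes become brighter in this solution with much the same event length. JF503-Hoechst responds most strongly, with about a third less localisation error, so anticipate a smaller improvement with JF646.

Verification: Image one group of cells before and after the exchange, with at least three washes and identical illumination and exposure. Before merging localisations, look for higher photons per frame, a lower nearest-neighbour (NeNA) error, similar event durations and a stable localisation rate.

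Limits: The benefit belongs to the complete formulation, and its mechanism is uncertain. For samples that also need PAmCherry PALM, choose thiol-free 150 mM Tris, pH 8.0.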